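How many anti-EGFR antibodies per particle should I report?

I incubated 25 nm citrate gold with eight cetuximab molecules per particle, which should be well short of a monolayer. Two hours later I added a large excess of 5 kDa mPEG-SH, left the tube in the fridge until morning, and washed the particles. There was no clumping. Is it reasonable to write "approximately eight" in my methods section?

No, because the real number could be near zero. Overnight excess thiol and washing can leave adsorbed IgG undetectable, probably by displacing it, despite its head start and low coverage. Couple the antibody to 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate first (2.5 linkers per IgG, pH 8.6, overnight, 4 °C), then coat and backfill. Anchored through sulfur, about half should stay. Not everyone sees the loss, so make both versions, strip them with DTT and hot SDS, and quantify the protein on a gel. Report measured moles of antibody per mole of particles.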